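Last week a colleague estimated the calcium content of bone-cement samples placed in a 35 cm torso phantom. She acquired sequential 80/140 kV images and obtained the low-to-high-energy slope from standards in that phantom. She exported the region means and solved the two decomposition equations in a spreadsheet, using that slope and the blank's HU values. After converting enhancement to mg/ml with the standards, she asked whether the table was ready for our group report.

Her analysis is sound, and the table can go in.

With calcium in a torso-sized object, I check whether anything alters the ratio between its measurement and its use. LiverVNC's default iodine correction does, and by more than calcium warrants. Larger size can push sequential ratios upward, so the excess adjustment leaves mineral in the subtracted image and lowers estimates by some 20%. It can pull split-filter ratios downward, where the excess may drive values to either end of the scale.

Here the equations were solved in a spreadsheet, so that correction never touched the data. The slope she measured is the slope she used, and it came from the same phantom and acquisition as the samples. In the expression (R_true − 1)/(R_effective − 1), the two ratios agree within calibration error, making the factor about one.

There is no reason to rescan or to scale her concentrations upward. She should report them with the usual replicate spread and state the phantom diameter, tube voltages and fitted slope.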